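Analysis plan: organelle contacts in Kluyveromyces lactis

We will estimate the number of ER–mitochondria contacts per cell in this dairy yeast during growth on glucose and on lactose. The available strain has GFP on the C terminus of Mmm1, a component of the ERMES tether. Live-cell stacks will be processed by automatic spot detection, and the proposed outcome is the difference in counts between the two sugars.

Spot positions will be validated before counts are compared. In Saccharomyces cerevisiae W303, C-terminally tagged Mmm1 forms foci off mitochondria, lacking detectable partners, in around a quarter of cells. If K. lactis does likewise, which is not established, our totals would include false contacts.

For each sugar, we will image about 100 live cells with a matrix marker that reveals even small mitochondria, using whole-cell stacks at 0.2–0.3 µm spacing. Foci will be judged in single slices, with adjacent ones accepted as associated. If essentially none lie apart, Mmm1 stays. Otherwise, we will tag Mdm12 or Mdm34 C-terminally at its native locus and validate it identically.

A collaborator asks, "What makes those extra spots, and would knowing change the plan?"

The cause is unknown. Aggregation, stress and a role outside ERMES are all guesses. Under any of them, a spot away from mitochondria cannot be a mitochondrial contact, so the plan holds. We will add the matrix marker and examine both sugars first.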